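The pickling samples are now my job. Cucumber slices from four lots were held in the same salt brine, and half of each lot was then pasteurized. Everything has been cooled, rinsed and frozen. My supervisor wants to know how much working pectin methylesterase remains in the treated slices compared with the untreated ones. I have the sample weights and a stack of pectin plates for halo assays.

I should simply compare both sets of extracts on identical plates. Salt-supplemented gels and wall measurements would matter if I were testing stimulation by ions, which is lost on extraction. My groups shared a brine and differ only in heating, and enzyme destroyed by heat stays inactive in an extract. I'll extract equal tissue masses identically, load equal volumes beside boiled blanks, incubate overnight and stain with ruthenium red. Reading each halo against dilutions of the same lot's unheated extract will give me the fraction of activity remaining.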